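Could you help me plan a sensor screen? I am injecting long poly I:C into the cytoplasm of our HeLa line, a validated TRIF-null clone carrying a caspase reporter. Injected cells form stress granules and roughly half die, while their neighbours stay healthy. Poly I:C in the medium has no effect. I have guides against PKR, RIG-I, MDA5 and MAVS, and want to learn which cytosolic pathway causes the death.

Most people would start by knocking out the cytosolic candidates, and that is the right move here.

That approach can mislead when cells have working endosomal signalling. PKR shuts down translation, cFLIP runs low, and a normally survivable TLR3 signal activates caspase 8, even after injection. However, TLR3 needs TRIF to send that signal, and your clone has none. You can skip the acidification blockers and paired stimulation.

Make each knockout in your existing background and verify the loss. Inject equal amounts of RNA with a tracer, including the starting clone and buffer-only injections to measure needle damage. Follow individual cells between 3 and 24 hours so that you can distinguish delayed death from lasting protection.

PKR is the leading candidate, given the granules. Stain for G3BP1 and TIAR to see whether they vanish along with the death when PKR is removed. If so, restore PKR and compare it with a kinase-dead version. If only the active kinase restores killing, report PKR-dependent apoptosis following cytosolic sensing, and state the clone's genotype.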